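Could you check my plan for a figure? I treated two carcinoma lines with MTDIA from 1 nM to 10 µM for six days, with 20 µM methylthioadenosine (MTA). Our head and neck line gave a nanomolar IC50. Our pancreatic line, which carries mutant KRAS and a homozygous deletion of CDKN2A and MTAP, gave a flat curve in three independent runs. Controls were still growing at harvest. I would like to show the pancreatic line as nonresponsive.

Go ahead with the data you have. A flat six-day curve can mislead when cells express MTAP, because they may initially buffer the inhibitor, possibly by making more enzyme, and then show nanomolar sensitivity around day 12. Such lines need about 12 days with added MTA before being called nonresponsive.

Your pancreatic line has lost both copies of MTAP. It has no enzyme to inhibit or to increase, so there is no delayed on-target response to wait for.

Divide each viable count by the mean of that line's MTA-only control from the same run. Plot the ratios against log dose, showing the variation among runs. For the head and neck line, report the concentration at which the fitted curve crosses 0.5. For the pancreatic line, write that the IC50 was not reached at 10 µM, and do not extrapolate a value.

Give the six-day exposure, the 20 µM MTA and the genotype in the legend, so readers understand that this line is nonresponsive because it lacks the target.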